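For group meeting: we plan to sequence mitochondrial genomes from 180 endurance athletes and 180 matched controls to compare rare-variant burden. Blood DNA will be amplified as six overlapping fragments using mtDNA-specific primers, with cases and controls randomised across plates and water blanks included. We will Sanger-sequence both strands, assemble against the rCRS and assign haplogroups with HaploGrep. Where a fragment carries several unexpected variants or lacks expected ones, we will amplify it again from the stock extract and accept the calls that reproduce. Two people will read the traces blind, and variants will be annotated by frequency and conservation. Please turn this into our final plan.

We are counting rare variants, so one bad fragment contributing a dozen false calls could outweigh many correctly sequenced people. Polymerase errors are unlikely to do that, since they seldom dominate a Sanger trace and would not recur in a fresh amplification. A swapped tube could give a fragment from the wrong haplogroup, but does a disagreement tell us which side was swapped? We call a fragment odd only because the other five outvote it. Those five may have been handled together, so one mix-up could affect them all. The odd fragment would then be the participant's own and would reproduce perfectly. We would accept a genome mostly belonging to someone else, and count ordinary lineage markers as unexpected variants. That is probably the less common case, but our repeat cannot exclude it.

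Our final plan therefore changes the repeat rule. For every conflict, we will re-amplify from stock both the odd fragment and at least one majority fragment, reading sites that distinguish the two lineages. If only the odd fragment changes, we replace it entirely. If the majority changes, we resequence the whole genome. We accept the unusual calls only when fresh products from both sides fit one lineage, and withhold persistent conflicts for investigation. Everything else proceeds as drafted.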